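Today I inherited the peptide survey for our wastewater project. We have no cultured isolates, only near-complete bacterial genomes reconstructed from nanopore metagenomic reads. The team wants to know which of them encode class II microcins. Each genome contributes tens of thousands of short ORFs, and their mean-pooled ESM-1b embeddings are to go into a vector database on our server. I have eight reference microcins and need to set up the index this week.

Getting these genomes from a metagenome does not change the problem. I am still seeking a rare, divergent peptide in a huge background, where a cosine index can miss it for every reference. I could end up calling a carrier empty.

So I will store raw vectors and choose L1, the Manhattan distance Σ|qᵢ − xᵢ| between query and ORF, returning the nearest first. If the database lacks L1, Euclidean distance should serve about equally well. I must turn off any normalization on import, since Euclidean search over unit vectors returns cosine's ordering.

The supporting evidence is narrow and labs disagree, so I want my own check. I will load a complete genome with a known microcin through the same index and see whether the other references return it among the first five. A toy collection of a few hundred ORFs could pass misleadingly.

After that, I will retrieve 50 neighbors per reference from each genome and inspect the recurring top hits. For apparent negatives, I will search separately for the conserved exporter, which would hint at a peptide I overlooked.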